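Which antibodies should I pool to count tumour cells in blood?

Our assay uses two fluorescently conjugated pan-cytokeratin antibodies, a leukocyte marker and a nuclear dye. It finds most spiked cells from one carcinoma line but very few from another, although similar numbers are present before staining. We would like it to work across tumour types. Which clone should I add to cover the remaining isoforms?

Your second line may simply contain little cytokeratin. Even a broad pool of direct conjugates can leave roughly 90% of such cells too faint to count.

Switch to unlabelled mouse IgG1 primaries (CK3-6H5, AE1 and AE3), wash, and follow with Alexa Fluor 488 anti-mouse IgG1. Several secondaries attach to each primary, boosting brightness. Choose an IgG2a CD45 antibody, such as 5B1, or the secondary may light up leukocytes too. Recheck recovery on the troublesome line, with unspiked blood setting the background. Some cells will still escape, including any without cytokeratin.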